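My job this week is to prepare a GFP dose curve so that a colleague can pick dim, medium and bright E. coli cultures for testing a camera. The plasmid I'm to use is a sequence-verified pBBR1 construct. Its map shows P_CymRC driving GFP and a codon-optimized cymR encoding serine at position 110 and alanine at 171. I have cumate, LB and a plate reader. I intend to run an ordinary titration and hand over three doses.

The first thing I want to know about a cumate plasmid is which repressor it carries. On pBBR1 in E. coli, high background and a cramped dose range come with the evolved CymR^AM, which has glycine at 110 and valine at 171. This map has serine and alanine, along with P_CymRC and the codon-optimized gene. That is already the combination I'd choose for graded induction, so I can go straight to the titration.

1. I'll dissolve cumate in ethanol and make a 1,000-fold stock for each final dose: 2.5, 5, 10, 25, 50, 100 and 200 µM. Each culture will then receive the same amount of solvent, and the uninduced cultures will get that volume of plain ethanol.

2. I'll start three cultures from separate colonies in LB with 0.5% NaCl and the plasmid's antibiotic. Each will be diluted into all eight conditions at the same starting density, making 24 cultures.

3. I'll grow them with shaking for 24 hours at 37°C, keeping some uninoculated medium for blanks.

4. I'll read fluorescence and OD600, using one gain setting that keeps the brightest wells on scale. If cultures are too dense for a linear OD reading, I'll dilute them before taking both measurements.

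5. For each well, I'll calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600). This prevents a denser culture from being mistaken for one with brighter cells.

6. I'll plot the mean and spread at each dose, with the ethanol value shown as its own point. A little uninduced GFP is normal for this circuit and does no harm to a set of camera samples.

From that curve I'll pick one dose near the bottom, one midway up and one near the top. My colleague will get those three doses, the growth conditions and the plasmid as it stands.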